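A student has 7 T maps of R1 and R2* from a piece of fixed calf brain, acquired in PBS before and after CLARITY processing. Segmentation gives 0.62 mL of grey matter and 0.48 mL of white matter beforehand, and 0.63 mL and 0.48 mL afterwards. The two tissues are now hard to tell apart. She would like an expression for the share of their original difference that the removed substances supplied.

Model a tissue's rate as the rate of the medium plus contributions proportional to concentration:

R = R(medium) + (E + K)/v.

Here E is the baseline contribution of extractable material, K is that of material which stays, and v is volume relative to baseline. Subtracting grey from white cancels the medium. With Δ denoting that difference, the starting contrast is C₀ = ΔE + ΔK. Clearing eliminates E, leaving

C₁ = K(white)/v(white) − K(grey)/v(grey).

Cleared tissue can reach about three times its initial volume. In that event C₁ understates ΔK, and one would shrink the piece in 47.5% 2,2′-thiodiethanol and image it again. The student's segmentations, however, give v = 1.00 for white and about 1.02 for grey. Dilution is negligible, so C₁ ≈ ΔK and

ΔE/C₀ ≈ 1 − C₁/C₀.

She can apply this ordinary before-and-after formula directly to her PBS maps, once for each rate. E covers everything that washed out, which may include iron as well as lipid, particularly where R2* is concerned.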